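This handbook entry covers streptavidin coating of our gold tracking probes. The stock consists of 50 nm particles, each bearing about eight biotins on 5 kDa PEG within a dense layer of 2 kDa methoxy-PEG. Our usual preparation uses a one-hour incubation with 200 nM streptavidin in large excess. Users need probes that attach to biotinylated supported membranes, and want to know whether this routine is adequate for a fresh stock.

Hastily assuming saturation would overstate loading if sparse biotins were buried among PEG chains as long as their tethers. Here, the 5 kDa tethers reach well beyond the 2 kDa layer, so the usual routine applies.

1. Add particles slowly to stirred 200 nM streptavidin, because keeping protein in excess limits bridging.
2. Incubate for one hour, which should fill most of these exposed sites.
3. Wash thoroughly, since free streptavidin would occupy the membrane's biotin.
4. Confirm attachment against a blocked membrane as usual, because size does not establish activity, and then use the probes.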